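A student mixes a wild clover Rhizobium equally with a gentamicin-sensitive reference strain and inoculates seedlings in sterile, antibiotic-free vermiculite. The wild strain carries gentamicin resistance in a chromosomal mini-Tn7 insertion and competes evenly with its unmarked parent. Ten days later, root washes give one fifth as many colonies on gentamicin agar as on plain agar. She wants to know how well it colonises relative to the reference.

**1. When can resistant counts make a good coloniser seem poor?**

This happens when resistance sits on a plasmid that cells lose during unselected growth. Some wild rhizobia lose even vectors stabilised by RK2 par genes. Subtraction then assigns those cells to the competitor, so one must measure retention and identify sensitive colonies independently.

**2. Does that concern apply to her counts?**

No. Her marker is inserted in the chromosome and is inherited with it, so there is no marker plasmid to lose at division. The even contest with the parent also argues against an appreciable marker cost. She can count the reference as total minus resistant colonies, without a retention correction.

**3. What is the competitive index, and what does it mean?**

Divide the final odds by the starting odds: [p/(1−p)]/[p₀/(1−p₀)]. With a final share p of 0.2 and an initial share p₀ of 0.5, the index is 0.25. Provided replicate plants agree, she should report a fourfold disadvantage in root colonisation under these conditions.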